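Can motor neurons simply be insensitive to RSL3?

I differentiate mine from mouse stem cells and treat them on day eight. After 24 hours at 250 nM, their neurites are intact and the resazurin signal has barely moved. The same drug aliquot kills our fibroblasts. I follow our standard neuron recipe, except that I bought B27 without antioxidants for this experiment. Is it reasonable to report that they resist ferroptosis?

Survival like this can arise when the neuron recipe includes β-mercaptoethanol. That thiol can block RSL3 killing despite antioxidant-free B27, even though the drug acts downstream of cysteine supply. Check your ingredients before claiming resistance. If it is there, wash it out of half your wells and omit it from their drug dilutions. Compare 24-hour curves with and without it, halving RSL3 from 2 µM to below 1 nM, each against its own healthy vehicle control. Judge sensitivity from the curve without it. Reports are mixed, so let your own comparison decide.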